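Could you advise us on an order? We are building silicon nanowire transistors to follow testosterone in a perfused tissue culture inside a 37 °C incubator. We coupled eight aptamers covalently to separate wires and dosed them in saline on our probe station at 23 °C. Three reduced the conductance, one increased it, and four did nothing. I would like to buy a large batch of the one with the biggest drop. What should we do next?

Hold the order until you have titrated all eight at several temperatures, above all at 37 °C in your perfusion medium. Testosterone brings no charge, so the wire senses rearrangement of the DNA backbone. Warming changes the unbound fold. Your favorite could bind without moving in the incubator, or move the opposite way, while a flat candidate could become useful. Resetting the baseline repairs neither outcome.

Use 23, 30, 35, 37 and 39 °C. Once conductance is steady, step up the dose about every 15 minutes, in triplicate, alongside a nonbinding strand. Judge amplitudes across temperatures on the same wire.

Fit S = Smax·c/(K + c), with S the signed change, c the concentration, Smax the plateau and K the half-saturating concentration. Buy an aptamer that responds reproducibly at 37 °C and keeps its direction on either side. Convert unsaturated readings with c = K·S/(Smax − S), using its incubator parameters.

Reversal is documented only narrowly, on a different transistor type, so this series is also your check of whether nanowires show it.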